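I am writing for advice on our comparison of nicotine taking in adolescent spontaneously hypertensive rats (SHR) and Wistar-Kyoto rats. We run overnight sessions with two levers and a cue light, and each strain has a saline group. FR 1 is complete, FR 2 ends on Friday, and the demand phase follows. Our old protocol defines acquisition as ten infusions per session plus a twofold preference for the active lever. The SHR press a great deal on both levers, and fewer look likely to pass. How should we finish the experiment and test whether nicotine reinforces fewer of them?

Keep the heavy pressers in the experiment on Friday. At FR 2, working both levers may deliver all the nicotine a rat wants, so a preference can stay hidden until infusions cost more. Your old rule could turn slower discrimination in SHR into an apparent lack of reinforcement, and leave you with demand curves from quick learners only. Write down the following for both strains before continuing.

First, replace the ten infusions, which an active rat could collect overnight without any drug. For every rolling three-session block, beginning with sessions one to three, calculate each strain's upper 95% confidence limit for mean saline infusions. This is mean + t × SD/√n, where n is the number of saline rats and t has n − 1 degrees of freedom. A nicotine rat qualifies when its mean infusions in that block exceed the limit and its active presses average at least double its inactive presses.

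Next, test catheters after FR 2 and exclude any failures. Send the qualifiers into the demand phase **together with all rats that pass on intake alone**. Choose a window now, perhaps three consecutive sessions. Those that reach a twofold preference over it are late acquirers, and their curves belong in your analysis. Intake falls as price climbs, so do not test it again. Low takers in training and rats that never discriminate remain non-acquirers.

Then give three acquisition proportions per strain: after FR 1, after FR 2, and including late acquirers. The early figures still answer questions about speed.

Finally, list the criterion each rat missed, repeat the demand analysis without late acquirers, and compare intake both across all rats and among acquirers. Put the saline rats through both criteria to see how often they falsely pass.

This approach has had little testing, and practice, age, or exposure could also explain late discrimination. Even if the gap loses significance, the strains may still differ, including in how much nicotine they take.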